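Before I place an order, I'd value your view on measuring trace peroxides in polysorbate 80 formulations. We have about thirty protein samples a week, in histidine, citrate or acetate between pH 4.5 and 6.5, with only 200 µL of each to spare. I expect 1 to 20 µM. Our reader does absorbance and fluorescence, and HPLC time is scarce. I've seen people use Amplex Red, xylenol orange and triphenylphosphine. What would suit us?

I'd order Amplex Red for the weekly samples. It comfortably reaches 1 µM in small volumes and copes with your three buffers once they are neutralised. Its limitation is that it mainly measures hydrogen peroxide and responds less well to the organic hydroperoxides in oxidised polysorbate, so report hydrogen peroxide equivalents rather than total peroxide.

In a black plate, mix 25 µL of sample with 75 µL of reagent to give final concentrations of 50 µM dye, 0.1 U/mL horseradish peroxidase and 100 mM phosphate, pH 7.4. Check that your strongest acidic buffer ends up near that pH. Incubate for 30 minutes in the dark and read at about 540 nm excitation and 590 nm emission. Duplicates, a 5 µM spike and a catalase-pretreated well use only 100 µL, leaving enough for a repeat. Signal removed by catalase is your best estimate of hydrogen peroxide itself.

Make fresh standards from 0.5 to 20 µM in each buffer, checking the stock at 240 nm with an extinction coefficient of 43.6 per molar per centimetre. Leave polysorbate out of the standards, since it brings its own peroxide. Before committing, confirm 80 to 120% spike recovery in each protein formulation, and dilute further if it falls short.

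Xylenol orange is better for screening incoming polysorbate lots, because it detects organic hydroperoxides too and you can test a concentrated solution in water. It is cheap enough to order alongside. For your formulations, though, 1 µM is near its limit, citrate interferes by binding iron, and protein can precipitate in the reagent.

Triphenylphosphine is the best choice if you need total hydroperoxide in the formulation itself, but it requires HPLC and careful blanks for air oxidation. I'd reserve it for cross-checking a few fresh and aged samples.

Assay promptly or freeze aliquots at -80 °C, protected from light, because peroxide can both form and be consumed by the protein while samples wait.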